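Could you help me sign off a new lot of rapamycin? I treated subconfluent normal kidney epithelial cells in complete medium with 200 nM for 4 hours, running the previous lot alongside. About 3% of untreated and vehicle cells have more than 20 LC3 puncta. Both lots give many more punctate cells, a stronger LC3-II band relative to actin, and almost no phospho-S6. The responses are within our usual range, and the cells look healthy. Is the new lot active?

Yes, accept it as active. Requiring an LC3 rise can mislead in cells with high basal autophagic flux, where an mTOR inhibitor may speed autophagosome clearance enough to lower the signal. Your cells are only about 3% punctate at rest, and the previous lot confirms that LC3 rises at this dose and time, so that concern does not apply. Keep your usual criterion. Record the treated-to-vehicle ratios for puncta and LC3-II, note their agreement with the previous lot and the loss of phospho-S6, and release the material.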